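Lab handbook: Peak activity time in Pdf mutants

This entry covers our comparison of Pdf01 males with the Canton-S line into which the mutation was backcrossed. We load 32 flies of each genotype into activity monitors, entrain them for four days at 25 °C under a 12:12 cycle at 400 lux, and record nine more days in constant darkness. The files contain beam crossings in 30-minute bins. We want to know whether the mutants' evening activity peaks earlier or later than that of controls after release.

Check the genotypes and lighting first. In flies lacking both CRY and PDF signaling, phase in constant light depends on brightness so strongly that a shift can vanish or reverse, and several intensities are needed. These flies have normal CRY and are recorded in darkness, so there is no ongoing light to move their peak. Use the standard single-condition comparison.

1. Inspect the actograms and exclude flies that died. Declining activity before death can distort a fitted peak.
2. Confirm that both groups shared the same schedule and temperature. Express all times as hours after projected lights-on, so that the phases have a common reference.
3. Fit a cosine to each fly's activity on the second day of darkness and record its peak. Many Pdf mutants lose rhythmicity over several days, so later estimates are less reliable. Check against the actogram that the fit follows the evening bout.
4. Report the rhythmic fraction and the period of rhythmic flies for each genotype. Pdf mutants tend to run short, and accumulated drift contributes to any phase difference.
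5. Calculate the circular mean for each genotype. An arithmetic mean would wrongly place the average of hours 23 and 1 at hour 12.
6. Subtract the control mean from the mutant mean and wrap the result as ((difference + 12) mod 24) − 12. This gives the shorter distance around the clock, with negative values meaning that the mutants peak earlier.
7. Resample flies within each genotype to obtain a 95% confidence interval. The fly is the unit of sampling, because bins from one animal are not independent.
8. Repeat with a fresh cohort at the same settings, since phase varies between runs.

If the interval excludes zero and the repeat agrees, state the direction and size of the difference in activity phase on day two of darkness.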